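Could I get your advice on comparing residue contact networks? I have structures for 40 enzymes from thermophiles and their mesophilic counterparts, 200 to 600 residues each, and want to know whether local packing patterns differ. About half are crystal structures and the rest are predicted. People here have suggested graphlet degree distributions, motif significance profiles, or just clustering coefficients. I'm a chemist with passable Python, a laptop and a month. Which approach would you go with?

I'd use graphlets, with clustering coefficients and contacts per residue as baselines. Clustering alone only captures triangles, while motif profiles depend on a random reference, and ordinary rewiring ignores chain geometry, so almost everything looks significant.

Your biggest risk is mistaking crystal versus predicted differences for thermal adaptation. Use AlphaFold models throughout, mostly downloadable from AlphaFold DB, and keep the crystal structures as a check. Compare equivalent domains, dropping positions with pLDDT below 70 from both partners.

Build networks with Biopython and NetworkX, joining residues with any heavy atoms within 4.5 Å and excluding those fewer than three apart in sequence. Count graphlets of up to four nodes with ORCA (the orbit counter, not the quantum chemistry package), which gives 15 counts per residue in seconds.

Average log(1 + count) for each orbit within each protein, then compare partners using paired Wilcoxon tests with Benjamini-Hochberg correction. The pairs are your replicates, not the residues. Check whether differences survive adjustment for contact density and helix content, since both drive graphlet counts, and repeat at 4 and 5 Å.

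Allow two weeks for preparing structures, one for analysis and one for mapping differences in PyMOL. If graphlets add nothing, report the baselines. If you mainly care how tightly cores are packed, cavity volumes are more direct.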